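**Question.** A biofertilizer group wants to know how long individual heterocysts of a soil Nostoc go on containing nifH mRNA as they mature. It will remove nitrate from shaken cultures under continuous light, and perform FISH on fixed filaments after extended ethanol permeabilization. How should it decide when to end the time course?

**Model answer.** The endpoint depends on a negative reading from a compartment that is gradually being enclosed. When an agent is shut out, its lack of effect says nothing about what lies inside. Thus an active antibiotic can appear to fail against bacteria in implanted tubing, probably because host tissue plugs the bore.

The heterocyst's thickening envelope could do the same to a probe. Stopping at the first dark sample would then underestimate how long the message is present.

The group should set a late endpoint in advance. Anabaena heterocysts, readable up to roughly 20 hours and dark at 24, are readable again at 48, probably through aging of the envelope. That is grounds to look for a temporary gap in this isolate. Cover those times and continue to, say, 72 hours. Accept a negative only if a ribosomal RNA probe enters such cells and an independent assay, such as RT-qPCR, agrees. Any returning signal may come from mature heterocysts, so check for thick envelopes before attributing it to a second round of differentiation.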